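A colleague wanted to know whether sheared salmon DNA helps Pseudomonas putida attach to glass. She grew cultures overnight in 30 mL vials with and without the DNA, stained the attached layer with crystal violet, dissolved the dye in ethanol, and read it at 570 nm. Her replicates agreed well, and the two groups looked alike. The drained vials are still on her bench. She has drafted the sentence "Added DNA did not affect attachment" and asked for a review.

Most reviewers would first check the scatter and confirm that the readings were in the linear range. Both checks concern only the dye that reached the cuvette. Ethanol can leave crystal violet in a biofilm, and a layer altered by DNA may retain a larger share. Her treated vials could therefore have bound more dye and still match the controls. She needs to extract those same vials again with acetic acid.

The full procedure begins with three water washes, two minutes in 0.05% crystal violet, and three more washes. Each vial then gets 5 mL of ethanol, which must reach the entire ring, and an hour of gentle shaking before the reading at 570 nm.

From there, she should inspect the drained vials against white paper and note any difference in color. She should add 5 mL of 10% (v/v) acetic acid to every vial, including controls and those that look clean, elute for an hour, and read at 570 nm against acetic acid. If color persists, all groups need further acid rounds until readings approach the blank. Uninoculated vials with and without DNA, processed identically, supply the background correction.

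She should compare the groups for each fraction and report both. Because absorbance depends on the solvent, combining fractions requires dye standards in each. Dye mass equals blank-corrected absorbance × dilution factor × volume / standard-curve slope. The masses sum to total dye, and ethanol mass divided by that total gives recovery.

If recovery is nearly complete or equal across groups, ethanol alone was adequate. Calling staining unchanged also requires a confidence interval for the difference in totals that excludes meaningful effects. Any claim about cell numbers needs independent confirmation, since DNA and other matrix material bind the dye. For now, her sentence should read, "Ethanol-extractable dye did not detectably differ."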